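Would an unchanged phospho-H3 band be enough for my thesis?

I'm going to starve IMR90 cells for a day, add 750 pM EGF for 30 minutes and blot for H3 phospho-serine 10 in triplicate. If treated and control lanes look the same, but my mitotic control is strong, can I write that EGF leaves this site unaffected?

No. In that setup, the detectable increase is on tails also dimethylated at lysine 9, and at least one standard antibody, Active Motif 39253, can't bind those. A strong mitotic control doesn't rule this out.

Different labs get different results, so find out what your cells do. Validate an H3K9me2S10ph antibody on unmodified, K9me2, S10ph and doubly modified peptides, then use it beside your usual antibody on the same triplicates. Normalize each to loading and its own vehicle mean. If only the dual mark increases, your usual antibody misses the response. Put both blots in your thesis.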